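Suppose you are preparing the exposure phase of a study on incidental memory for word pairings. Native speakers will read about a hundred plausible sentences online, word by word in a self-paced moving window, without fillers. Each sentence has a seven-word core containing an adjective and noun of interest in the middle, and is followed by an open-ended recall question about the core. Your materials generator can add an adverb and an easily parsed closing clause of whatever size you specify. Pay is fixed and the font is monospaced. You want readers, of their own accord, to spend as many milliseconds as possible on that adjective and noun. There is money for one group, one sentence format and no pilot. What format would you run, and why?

Start with how a reader spends time here. At roughly 350 milliseconds a word, seven words take about two and a half seconds, of which your pair gets 700 milliseconds. An adverb and a six-word clause would double the reading, adding around four minutes across a hundred trials. With pay fixed, those minutes come out of the reader's pocket, and the easiest way to recover them is to tap faster.

Could words that come later affect the pair? They could, because a moving window normally shows the whole sentence as dashes, and in monospaced type its length is obvious from the outset. Readers will also learn the format within a few trials. A ten percent quickening would cost you about 70 milliseconds per pair.

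Now consider what extra material might buy. A closing clause catches processing that spills past the noun, but those milliseconds are spent with other words on screen. It also separates the targets from the pause at the sentence's end, but your pair already sits in the middle. An adverb might draw attention to the adjective, though it is equally another thing competing for attention.

The strongest argument for length is that a heavier memory load might encourage careful study. Yet the clause is easy and the questions concern only the core. Readers should soon discover that they can hurry through the ending, or rehearse during it, and that quick rhythm is likely to spread backward. Might seven words be so easy that people skim? Having to produce an answer on every trial should restrain that, and the speeding that comes with practice affects either format.

I would run the bare seven-word core, with no adverb and no closing clause, making sure the recall questions regularly require the adjective or noun. I am moderately confident in this choice, and would expect an advantage of tens of milliseconds per pair.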